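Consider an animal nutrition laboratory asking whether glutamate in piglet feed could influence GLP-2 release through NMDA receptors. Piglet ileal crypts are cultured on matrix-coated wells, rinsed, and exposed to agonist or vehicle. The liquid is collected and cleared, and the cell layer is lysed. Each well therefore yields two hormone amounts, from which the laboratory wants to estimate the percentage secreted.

Let S be the amount secreted and L the amount left in cells. True secretion is 100S / (S + L). If detachment removes a fraction f of L before lysis, the measurement becomes 100S / [S + (1 − f)L]. With S = 5, L = 95 and f = 0.5, 5% reads as about 9.5%.

Magnesium affects both this error and the receptor. The unblocked fraction, borrowing a neuronal approximation, is 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. At 1.2 mM and −60 mV it is roughly 7%, which makes negatives inconclusive and omission tempting. Yet omission can rapidly increase f in established crypts, even with calcium supplied, although GLUTag cells tolerate it.

It follows that attachment must set the limit. Rinse with 1.2 mM Mg²⁺ and default to it for stimulation. Since the evidence is slight and may not transfer to pigs, pilot 1.2, 0.6, 0.3 and 0.1 mM with full handling. Select the lowest level preserving same-field crypt counts, LDH leakage, basal release and forskolin/IBMX response, then keep monitoring attachment and total hormone.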